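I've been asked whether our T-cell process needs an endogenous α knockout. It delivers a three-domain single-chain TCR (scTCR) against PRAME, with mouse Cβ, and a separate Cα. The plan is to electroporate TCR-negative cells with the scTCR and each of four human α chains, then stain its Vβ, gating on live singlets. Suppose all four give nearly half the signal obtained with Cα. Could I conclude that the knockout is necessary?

Sticky dead cells shouldn't trouble me, since the gate excludes them. What bothers me is that two molecules would meet with none of their usual partners around. An association that loses in a crowd can flourish when it is the only one available.

In our product, β chains would capture α, and Cα would compete for the scTCR. The test omits both, so it would overstate mispairing, and I might add an editing step for nothing.

Nearly any lone α rescues these constructs, so that result couldn't justify the knockout. I need to see what survives competition. I'll add a nonparental full-length β from another Vβ family and repeat the Vβ stain. I'll also make a CDR3α point mutant, checking that with Cα it reaches the surface but binds no multimer. If intact parental α restores its binding, that α has replaced the scTCR's own Vα. I'll measure this with β and Cα present, then in primary T cells, against the mutant with Cα as background. Persistent restoration would be grounds for redesigning the construct or considering the knockout.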